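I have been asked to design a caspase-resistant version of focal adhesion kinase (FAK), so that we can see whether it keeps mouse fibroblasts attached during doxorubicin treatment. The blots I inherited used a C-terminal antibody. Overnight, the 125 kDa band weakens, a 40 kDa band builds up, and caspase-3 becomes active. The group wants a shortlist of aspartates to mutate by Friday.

Those mutants assume that the small band comes from FAK. However, DNA damage can induce FRNK, a separately transcribed protein matching FAK's C-terminus, while FAK is lost independently. The blot would look identical, even with caspases active, and endogenous FRNK would appear whichever mutant I expressed.

I will first treat cells lacking full-length FAK alongside wild-type controls, checking that the knockout disrupts an upstream exon and spares FRNK's transcription unit. If the band still appears, it cannot be a FAK fragment. I will shortlist aspartates only if it needs the parent.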